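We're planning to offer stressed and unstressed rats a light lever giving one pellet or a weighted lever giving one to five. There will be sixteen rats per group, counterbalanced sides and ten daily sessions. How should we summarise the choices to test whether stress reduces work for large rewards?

Any group summary will blend animals with possibly different strategies, and opposing contributions can cancel. In bacterial cultures, an additive can raise maximal growth rate while lowering apparent nutrient affinity, leaving the observed rate almost unchanged.

Likewise, stress might lock some rats onto the weighted lever while discouraging the rest. You would see extra work for one pellet and miss a deficit at five.

In human grip tasks, always-hard responders can be about three times as common among patients. That finding is inconsistent across labs, so treat it as something to check in rats. Plot every animal by pellet number, and count always-hard and always-easy rats per group. Then report your model with and without them, rather than relying on random effects to absorb them.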